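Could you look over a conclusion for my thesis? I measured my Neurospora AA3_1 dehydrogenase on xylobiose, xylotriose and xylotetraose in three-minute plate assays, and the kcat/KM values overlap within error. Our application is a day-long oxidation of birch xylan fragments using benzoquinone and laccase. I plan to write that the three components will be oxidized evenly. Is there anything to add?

Constants measured one sugar at a time can understate how strongly a dehydrogenase favors longer chains in a mixture. This is known from just one enzyme, so test yours. Combine the three sugars equimolarly in your benzoquinone and laccase system, alongside separate reactions with equal enzyme per reducing end. Quantify each sugar and acid by chromatography at several partial conversions, confirming that each pair's total holds. Compare ln(1 − fA)/ln(1 − fB), where f is the fraction oxidized, with your efficiency ratio. Meanwhile, write that the efficiencies are similar but longer chains may go first.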